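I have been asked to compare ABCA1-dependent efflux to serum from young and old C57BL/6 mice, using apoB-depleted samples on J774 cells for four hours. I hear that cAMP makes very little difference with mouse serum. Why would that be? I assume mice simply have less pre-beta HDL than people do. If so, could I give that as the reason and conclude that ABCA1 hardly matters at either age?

I can expect the small response. It will be two percentage points or less, up to about a fifth of total efflux. The reason is unsettled, though. A shortage of pre-beta HDL, the lipid-poor acceptor, is one possibility. The cells might instead respond weakly to cAMP or already have considerable ABCA1 activity, and then the increment would understate the transporter's role. I therefore cannot conclude that ABCA1 hardly matters.

The design is the same whichever explanation holds. I need each serum at 2.8% supernatant in triplicate, on cells pretreated for 16-18 hours with or without 0.3 mM cpt-cAMP. Stimulated totals alone could mask an age difference.

Both conditions get serum-free blanks and lipid-free apoA-I. If apoA-I barely responds, I will troubleshoot the cells or induction. If it rises severalfold, I will accept even near-zero serum increments.

After subtracting the blanks, I will take treated minus untreated efflux per mouse, negatives included, with replication piloted to resolve a fraction of a point. I will compare ages on that difference, call it an ABCA1 proxy, and list both totals.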